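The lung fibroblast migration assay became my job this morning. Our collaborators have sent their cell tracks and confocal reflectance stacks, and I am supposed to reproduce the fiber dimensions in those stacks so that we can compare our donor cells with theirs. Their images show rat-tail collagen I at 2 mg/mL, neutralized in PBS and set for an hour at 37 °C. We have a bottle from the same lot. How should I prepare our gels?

The mention of lung makes me ask first what I am really matching. Native lung contains collagen bundles much larger than the fibers of a routine gel. Were those my reference, I would crowd the collagen with 8 kDa polyethylene glycol at 100% fractional volume occupancy, because even setting it at 4 °C would probably leave the fibers too small.

My reference, though, is itself an uncrowded gel, so there is no gap in size to close. Making bundles would spoil the comparison between donors by changing the architecture and probably the stiffness too.

I will therefore follow their recipe. I will keep the collagen on ice, neutralize it to the pH they use, adjust it to 2 mg/mL in PBS, and give it an hour at 37 °C in the same kind of dish. Before seeding, I will collect reflectance stacks at their magnification and run both image sets through one ridge-detection analysis. If widths or lengths disagree, I will look first at pH, concentration and warming rate.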